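In at least one rodent, the cotton mouse, the third molar is larger than the inhibitory cascade predicts by crown length but smaller by length-times-width area. On the same teeth, it averages roughly a tenth above prediction by length and somewhat less than a tenth below by area. Choosing one measure and calling it "size" hides this reversal, so your conclusion about the third molar depends on which you picked.

The cascade predicts the third molar (M3) from the first two: M3/M1 = 2(M2/M1) − 1. The verdicts can differ because each area ratio is a length ratio multiplied by a width ratio, and these can change differently along the row. Neither measure is established as better, and in cotton mice both fail most of the cascade's within-species predictions. Whether the reversal holds for traced outline area is unproven, since a rectangle could overstate differently shaped crowns by different amounts.

By default, analyze both measures. This workable approach costs one width per tooth and a second analysis, though it does not settle which better reflects development.

1. Measure maximum length and width on all three molars in complete rows, and multiply them for area.
2. Using identical specimens, compare each measure with its own prediction, and state the direction for each.
3. As a suggested check, compute D = (M3 − 2 × M2 + M1)/M1 per individual for each measure, and bootstrap a 95% interval for each mean. Positive values mean larger than predicted. If both intervals lie on the same side of zero, report that direction and name both measures. Otherwise, report them separately, describing any interval that spans zero as no clear departure.

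The reversal shows up in cotton mice from several localities. It does not extend to raw variances and covariances, which behave similarly for both measures, or to the within-species slopes of M3/M1 against M2/M1, which both fall below the predicted 2. However, the measures do disagree on the variance of the third molar's share of the whole row, which meets the prediction by area but exceeds it by length.

The reversal is unproven in other species, including the house mouse, so measure both there too instead of assuming they agree. If you have only one measure, write "longer than predicted" or "smaller in length-times-width area than predicted," as appropriate, and limit your conclusion to that measure.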